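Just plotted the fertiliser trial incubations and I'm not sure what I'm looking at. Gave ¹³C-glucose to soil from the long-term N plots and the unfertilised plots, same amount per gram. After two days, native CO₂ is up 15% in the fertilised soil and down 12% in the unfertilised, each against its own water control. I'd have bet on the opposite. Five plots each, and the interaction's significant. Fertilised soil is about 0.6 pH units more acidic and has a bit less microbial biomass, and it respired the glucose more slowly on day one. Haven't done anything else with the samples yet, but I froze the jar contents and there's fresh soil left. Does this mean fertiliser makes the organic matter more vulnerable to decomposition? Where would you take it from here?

Not yet. Your unfertilised microbes may be respiring glucose while still breaking down organic matter for nitrogen, so native CO₂ can fall without decomposition slowing. Timing matters too: two-day priming often reflects microbes turning over their own carbon, and your soils are probably at different stages.

1. Replot priming in absolute units against cumulative glucose respired, since the controls may differ. Convergence would support timing.
2. Measure gross N mineralisation in both fresh soils, with and without glucose, by ¹⁵NH₄Cl pool dilution (3 mg N per kg, extracting at 0, 4 and 24 hours). Net ammonium won't do, because uptake hides production. A rise alongside falling native CO₂ suggests nitrogen mining, though microbial turnover could contribute.
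3. Repeat the incubation for four weeks, sampling closely at first and dosing both per gram and per unit biomass, because fertilised microbes got more each.
4. Measure residual glucose and mineral N in the frozen samples, but use fresh soil for biomass ¹³C.

Extra native CO₂ that persists and exceeds what biomass could supply would support real decomposition. Then add N to unfertilised soil and lime the fertilised soil, allowing carbonate CO₂ to clear, to separate nitrogen from acidity.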